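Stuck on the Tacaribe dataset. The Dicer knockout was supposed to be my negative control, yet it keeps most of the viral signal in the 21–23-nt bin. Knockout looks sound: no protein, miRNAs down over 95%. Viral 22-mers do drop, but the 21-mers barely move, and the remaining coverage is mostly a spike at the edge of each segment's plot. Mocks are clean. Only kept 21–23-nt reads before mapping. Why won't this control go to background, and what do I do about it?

Your knockout is probably working, and the spike is a Dicer-independent viral RNA. My best bet is 5' terminal fragments carrying a nontemplated G, probably from viral mRNA ends. In the related LCMV, these peak at 20 nt, with longer versions spilling into the siRNA window. If Tacaribe does the same, your filter removed the peak and kept its 21-nt shoulder. The 22-mers that drop are your candidate siRNAs.

Go back to the raw reads and remap everything from about 15 to 40 nt, as far as your size selection allows, against host and virus together, with complete termini. Allow up to three soft-clipped bases and include them in read length, because the G overhangs the reference unless yours already includes it. In reverse-strand records it appears as a trailing C. Plot length and 5' position by strand, separating the terminal 50 nt from the interior. A fixed terminal start with an extra G would confirm this class. Short polymerase products, often with ragged 3' ends, and nuclease-resistant panhandle fragments are also possible. A broad length distribution with variable starts favors random degradation, with your filter creating the apparent peak.

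Also inspect the commonest spike sequences. The termini are conserved between L and S, so one RNA can appear at several ends through multimapping and should be counted once. Clean mocks make host mismapping unlikely.

Then tally terminal reads with the extra G separately in every sample. Don't mask the termini, since likely siRNAs can concentrate there too. Compare the remaining 21–23-nt reads between wild type and knockout, and show counts with the G reads included as well, since some may be Dicer products. Look for a 22-nt peak on both strands and duplexes with 2-nt 3' overhangs that disappear in the knockout. Normalize to spike-ins or stable Dicer-independent host RNAs, since miRNAs have collapsed, and account for viral load by qPCR. If that signature disappears, your control has done its job, even though total viral reads never reach mock levels.

If it stays ambiguous, try a rescue with wild-type versus catalytically dead Dicer. Argonaute immunoprecipitation or TraPR reduces degradation background, but the G fragments can copurify, so recovery doesn't make them siRNAs. To probe the spike's origin, compare total RNA libraries with and without 5' polyphosphatase. A strong increase after treatment supports triphosphorylated polymerase products, which standard ligation largely misses.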